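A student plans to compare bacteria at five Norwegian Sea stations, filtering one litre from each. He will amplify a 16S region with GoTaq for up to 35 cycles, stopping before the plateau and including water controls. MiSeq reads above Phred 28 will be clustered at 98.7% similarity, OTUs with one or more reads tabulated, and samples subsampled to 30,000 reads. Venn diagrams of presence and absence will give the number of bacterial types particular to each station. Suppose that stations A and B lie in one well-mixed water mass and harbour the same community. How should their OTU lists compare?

Consider a rare bacterium equally common at both stations. Its DNA must survive extraction, be copied and land among the 30,000 retained reads. If it averages one read per sample, it is missed about 37% of the time and appears at exactly one station about 47% of the time. Seawater holds many such rare types.

An abundant bacterium's gene, meanwhile, is copied for up to 35 cycles by a polymerase without proofreading, and unfinished copies can prime on other templates to form chimeras. These products sequence cleanly, so Phred filtering passes them and water controls don't reveal them. Clustering absorbs most single errors, but chimeras and reads with roughly four to six differences can found new OTUs. Keeping singletons counts each as a bacterial type, and equal depth merely gives both stations similar numbers of them.

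You should therefore expect substantially different lists despite identical communities. Shared OTUs will hold most of the reads, but each station will probably have hundreds or more apparently unique OTUs, as a rough estimate. He should remove chimeras, denoise or filter rare OTUs, and compare abundances. Before calling anything station-specific, he needs to see how much apparent uniqueness arises between separate litres from one station.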